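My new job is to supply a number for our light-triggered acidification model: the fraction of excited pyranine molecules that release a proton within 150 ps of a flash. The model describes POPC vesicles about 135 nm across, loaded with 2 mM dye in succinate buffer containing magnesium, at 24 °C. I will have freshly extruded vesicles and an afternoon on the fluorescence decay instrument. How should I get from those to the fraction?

To a first approximation, the fraction is 1 − exp(−kt), so everything hangs on k. Borrowing water's 9 ns⁻¹ gives about three quarters. But the apparent rate in vesicles like ours is nearer 5 ns⁻¹, which gives only about half. The borrowed constant would make the modeled burst too abrupt.

Measuring straight from the extruder would mislead me too. Most of the dye would still be outside, and its signal would conceal the slower decay inside.

So I'll begin with a Sephadex G-25 NAP-10 column and keep the vesicle fraction. Then I'll collect the 470 nm decay under 400 nm excitation and fit its early part, allowing for the instrument response. Five per nanosecond is just a reasonable opening guess, and the fit must be free to leave it. I'll tell the modelers that this is an effective rate, which makes the fraction approximate. If they later add a protein, identically loaded vesicles without it will be the reference.

I will hand over 1 − exp(−0.15k), with k in ns⁻¹ taken from our own filtered sample.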